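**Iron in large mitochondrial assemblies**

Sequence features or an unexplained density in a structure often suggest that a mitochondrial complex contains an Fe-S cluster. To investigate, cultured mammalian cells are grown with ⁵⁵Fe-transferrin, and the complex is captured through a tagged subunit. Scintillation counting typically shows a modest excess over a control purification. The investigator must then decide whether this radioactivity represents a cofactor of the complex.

Tag a non-ligating subunit and deplete those that ligate each cluster. Verify that total ⁵⁵Fe per milligram of lysate protein remains comparable, then look for resin counts per milligram of input to decline toward the control. Monitor assembly by immunoblotting.

Removing a core factor such as ISCU2 is less informative. It provokes iron uptake and mitochondrial deposition, so recovered radioactivity may increase even as a genuine cluster disappears. Because published experience is inconsistent, pilot any such depletion by measuring iron in lysates and control purifications.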